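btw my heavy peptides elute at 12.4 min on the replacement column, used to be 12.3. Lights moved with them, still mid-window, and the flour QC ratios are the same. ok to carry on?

Yes, carry on. A 0.1 min shift is normal for a replacement column, and the things that matter all check out: lights and heavies still coelute, the peaks are mid-window, and the flour QC ratios haven't changed.

Note the column change and new retention time in the log, and run your QCs as usual. Retention may settle a little over the first few dozen injections, but you only need to recentre the windows if peaks start approaching the edges.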